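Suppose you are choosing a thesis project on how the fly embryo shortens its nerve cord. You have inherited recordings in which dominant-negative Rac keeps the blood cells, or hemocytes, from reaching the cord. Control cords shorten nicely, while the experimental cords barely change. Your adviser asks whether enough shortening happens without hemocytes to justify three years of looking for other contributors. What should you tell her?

Measure embryos that have no hemocytes before you decide. In your recordings, those cells are alive in the head, where they go on secreting collagen IV. Such embryos suffer herniated guts and distorted cords, and their shortening almost stops. Embryos that never make hemocytes shorten less than normal, but they do shorten. Your recordings could therefore talk you out of studying something real.

So get a serpent allele that prevents hemocyte formation. Stain at stages 13–14 and again later, and look in the head as carefully as along the cord. Film mutants and control siblings for about twelve hours from stage 15, counting any damaged embryos and analyzing them separately. For each cord, divide the length lost by the starting length. The mutant average over the control average is the share that survives without hemocytes, and that is your adviser's answer.

Could you just adjust the old numbers? No, because the evidence is slim and gives only the direction of the error. Film the Rac embryos alongside, and you can see the gap for yourself.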